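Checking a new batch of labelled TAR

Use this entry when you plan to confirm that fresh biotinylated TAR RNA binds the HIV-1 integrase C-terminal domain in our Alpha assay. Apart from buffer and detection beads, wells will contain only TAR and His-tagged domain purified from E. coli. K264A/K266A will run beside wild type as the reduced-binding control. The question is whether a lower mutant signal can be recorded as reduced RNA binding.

This mutant also loses binding to the host protein INI1, so its phenotypes in cells or virions cannot be assigned to RNA alone. These wells contain no INI1, and RNA binding is itself the quantity measured. The ordinary reading therefore holds, and no partner assay is needed.

1. Check both proteins on a gel and match their concentrations, because less protein can also give less signal.

2. Prepare all wells in the same buffer with 100 mM NaCl, because 500 mM weakens TAR binding.

3. Include wells without protein and wells without RNA, so that you know the bead background.

4. Titrate wild type and mutant against a fixed amount of TAR in triplicate. Compare them on the rising part of the curve, because overloaded beads lose signal.

5. Run the previous TAR batch on the same plate, so that day-to-day variation is not mistaken for a batch difference.

6. If wild type performs similarly with both batches and the mutant is clearly lower, record reduced RNA binding for K264A/K266A and release the new batch.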